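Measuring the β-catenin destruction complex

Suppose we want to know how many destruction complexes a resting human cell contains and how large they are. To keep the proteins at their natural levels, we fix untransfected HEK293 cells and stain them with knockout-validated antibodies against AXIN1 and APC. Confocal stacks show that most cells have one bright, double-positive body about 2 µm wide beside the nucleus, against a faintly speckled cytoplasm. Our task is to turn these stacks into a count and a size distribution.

Such images can arise because HEK293 cells constitutively make adenoviral E1B-55k, which collects endogenous AXIN1, APC, DVL2 and tankyrase into typically one perinuclear aggregate of 1–4 µm. No overexpression is needed. The proteins are really there, so antibody controls pass, and counting double-positive objects suggests one giant complex per cell.

Position alone does not prove an artifact, and laboratories differ in how readily they see these bodies, so test your own culture.

1. Co-stain E1B-55k, setting its threshold on cells that lack it.
2. Segment that channel in three dimensions and fill enclosed holes, because E1B-55k forms a shell around the other proteins. Add a margin for resolution and registration error.
3. Report overlapping AXIN1/APC objects separately as E1B-associated, and exclude them before thresholding dimmer foci.
4. Repeat with two independent E1B-55k siRNAs and a control, verifying depletion by immunoblot at about 72 hours.
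5. Score aggregates, other foci and diffuse signal in at least 100 cells per condition.

The remaining foci are only candidates, and native complexes may be too small to resolve. Since masking cannot release trapped protein, confirm conclusions in an unrelated line with intact WNT signaling and no E1B-55k.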